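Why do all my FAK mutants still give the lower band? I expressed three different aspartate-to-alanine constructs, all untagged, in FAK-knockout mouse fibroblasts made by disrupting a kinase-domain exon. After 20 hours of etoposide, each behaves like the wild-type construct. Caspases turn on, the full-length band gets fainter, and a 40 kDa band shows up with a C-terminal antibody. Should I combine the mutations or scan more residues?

A C-terminal FAK antibody recognizes two products of the same gene. One is FAK, and the other is FRNK, which runs near 40 kDa and has its own promoter downstream of the kinase-coding exons. Your knockout probably retains it. Etoposide can induce FRNK transcription while FAK is lost through a separate process, giving a convincing imitation of cleavage in cells that also have active caspases. No mutation in your plasmid would stop that.

Make no more mutants yet. Check that your allele spares the internal transcription unit, then treat the knockout cells with no FAK construct at all. Run them beside untreated and reconstituted cells, and confirm that full-length FAK is absent. If the band appears anyway, it is not a piece of FAK.

Next, look for induction of FRNK's unique noncoding first exon by RT-PCR. Deleting the FRNK-specific noncoding region should then abolish the band. If instead the band needs your construct and disappears when QVD-OPh demonstrably blocks caspases, further site mapping is justified.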